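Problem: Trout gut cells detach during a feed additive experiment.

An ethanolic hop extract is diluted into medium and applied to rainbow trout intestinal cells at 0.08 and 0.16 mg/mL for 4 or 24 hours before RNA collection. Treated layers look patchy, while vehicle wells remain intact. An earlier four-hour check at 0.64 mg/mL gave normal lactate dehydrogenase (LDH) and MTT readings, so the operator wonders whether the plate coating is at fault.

Possible cause: The working doses may be damaging the cells, because the earlier check never tested them. Hydrophobic constituents can precipitate from a concentrated mixture, so a high dose may look harmless while one four to eight times lower causes heavy leakage.

What to do:

1. Most importantly, test the working doses inside a single twofold series reaching about eightfold below the lowest. Here, use 0.01, 0.02, 0.04, 0.08, 0.16, 0.32 and 0.64 mg/mL. If wells are short, omit the unused high doses.
2. Prepare the dilutions in ethanol and transfer equal volumes into medium. Add vehicle and full-lysis controls.
3. Read cell-free mixtures before and after brief, slow centrifugation, using 370 nm for flavonoids. Percentage loss is 100 × (before − after) / before. A loss that climbs with dose signals precipitation. Dosing with the supernatant does not restore the intended exposure.
4. Measure LDH at both 4 and 24 hours. Longer contact can make damage begin at severalfold lower doses.
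5. Wash the same layers and measure MTT reduction. A healthy value never cancels leakage, as mitochondrial decline may lag behind membrane injury.
6. Plot percentage release, 100 × (treated − vehicle) / (lysis − vehicle), against dose. Work up from the bottom and stop at the first failure, conventionally above 10%. Use only tested doses beneath it, regardless of any improvement higher up. If 0.01 mg/mL fails, dilute further.
7. Compare cell lysate with and without extract to detect suppression of the assay. A pass says nothing about untested doses.
8. Measure LDH in medium from the wells used for RNA when you repeat the experiment.

Limits: Support for this pattern comes from a different extract and cell type, and neither precipitation nor LDH inhibition has been settled as its cause. Hops may respond monotonically. If the working doses pass at both times, investigate the coating.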